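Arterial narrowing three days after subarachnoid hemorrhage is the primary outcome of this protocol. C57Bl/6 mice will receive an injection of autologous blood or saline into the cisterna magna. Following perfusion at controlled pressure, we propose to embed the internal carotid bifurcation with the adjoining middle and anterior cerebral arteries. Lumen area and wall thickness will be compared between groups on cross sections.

The choice of tissue depends on how the bleeding is produced. When an endovascular filament is used and the tear itself must be examined, a block around the bifurcation is risky. In C57Bl/6 mice, the filament seems usually to pierce the internal carotid where it curves on entering the skull, and dissection then has to start at the carotid canal.

In this protocol, blood is delivered directly into the cisterna magna. No device passes along the carotid, and there is no carotid puncture to recover. We will therefore embed the bifurcation and its branches as proposed.

Sections will be taken perpendicular to each artery at fixed distances from the bifurcation, using the same levels in every mouse. An observer unaware of group will trace the lumen and measure the wall, rejecting oblique or folded sections by criteria set beforehand. Values will be averaged for each artery within each animal, making the mouse the unit of analysis. We will report the differences between blood and saline groups with confidence intervals.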